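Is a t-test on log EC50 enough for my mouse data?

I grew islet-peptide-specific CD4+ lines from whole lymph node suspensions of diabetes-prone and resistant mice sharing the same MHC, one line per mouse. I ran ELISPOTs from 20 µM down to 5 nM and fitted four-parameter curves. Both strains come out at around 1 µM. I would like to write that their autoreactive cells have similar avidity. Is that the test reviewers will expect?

That test addresses only the typical responding cell. Your lines are mixtures, and one strain could carry a small, highly sensitive population with almost no effect on EC50. It would appear as a few persistent spots at low doses, which a four-parameter fit can absorb into its baseline.

First compare your raw 5 nM counts with the no-peptide wells. Then rerun down to roughly 10 pM, saving wells by thinning out the plateau. Use lines at the same stage of expansion with similar specific-cell frequencies, and begin with 30,000 cells per well in duplicate.

Before looking, commit to scoring each line by the lowest concentration that still gives twice background, without subtraction. Also require about five surplus spots and positive wells at the doses above. Apply Mann–Whitney to those scores, tying any lines positive at your floor, and keep EC50 as a secondary result.

Watch response size closely, because twice the responders can give roughly half the endpoint at identical avidity. A convincing tail remains after rescaling each curve to its plateau, with similar backgrounds. The evidence behind this is slim and your antigen may show nothing, so replicate a few titrations.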